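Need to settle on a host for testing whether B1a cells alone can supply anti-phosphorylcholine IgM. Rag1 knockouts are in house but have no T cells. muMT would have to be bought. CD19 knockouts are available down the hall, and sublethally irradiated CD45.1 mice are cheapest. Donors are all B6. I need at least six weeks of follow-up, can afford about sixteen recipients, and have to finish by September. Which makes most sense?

Use the Rag1 knockouts. They have no antibody of their own, so any anti-phosphorylcholine IgM must come from your graft, and natural IgM production by B1a cells doesn't require T cells. Having them in house also protects your September deadline.

I'd give eight mice B1a cells, four an equal number of splenic follicular B cells and four PBS, matched for sex and age. Sort peritoneal CD19-positive, B220-low, CD23-negative, CD5-positive cells, excluding T cells and macrophages, and check purity afterwards. Inject about 200,000 intraperitoneally in 200 microliters, without irradiation. Budget roughly one to two donors per B1a recipient, and do a practice sort, since yield is the likeliest bottleneck.

Bleed before transfer and at two, four and six weeks. Measure total IgM and titrate sera on PC-BSA, with BSA-only wells and pooled B6 serum as a standard. Confirm specificity by competition with free phosphorylcholine. At the end, check engraftment in lavage and spleen, and run ELISpots on spleen and marrow, where most secretion happens. Allow ten weeks overall, so start by mid-June to finish before September.

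Even a clean B1a graft can contain many B1b cells weeks later, through CD5 loss or contaminant outgrowth. This doesn't happen everywhere, so check yours. Count each lavage, gate B1 cells without CD5, then split by CD5 and plot anti-phosphorylcholine IgM against each subset's number. If the grafts are mixed, you can credit the sorted population, but not B1a cells alone.

If total IgM appears but anti-phosphorylcholine stays low at six weeks, give heat-killed unencapsulated pneumococci, if your protocol covers it, and bleed five to seven days later. That tests whether the cells can respond, so report it separately from spontaneous secretion. If both are absent, suspect poor engraftment and repeat with more cells.

Buying muMT mice is worthwhile only if you need T cells present, for example to study responses to a phosphorylcholine-protein conjugate. CD19 knockouts are short of B1a cells but still make their own IgM, which muddies the word "alone". Sublethally irradiated CD45.1 mice also retain host antibody, and CD45 marks cells without telling you who made the serum IgM. Either would need IgM allotype-marked donors, which your ordinary B6 mice aren't.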